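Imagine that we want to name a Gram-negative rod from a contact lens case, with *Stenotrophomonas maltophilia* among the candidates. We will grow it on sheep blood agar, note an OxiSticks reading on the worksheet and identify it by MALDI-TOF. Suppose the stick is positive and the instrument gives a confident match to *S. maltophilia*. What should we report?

That match comes from comparing the colony's protein mass spectrum with a reference library, while the stick's color comes from a separate chemical reaction. Now, recall when a positive stick causes trouble. On MicroScan Gram-negative panels, it becomes part of the biotype code and can get *S. maltophilia* reported as another non-fermenter. There you would retest with two oxidase products. But our name comes from MALDI-TOF, which takes no oxidase entry. Whatever colored the stick, it cannot have entered the calculation. We report *S. maltophilia* in the ordinary way.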